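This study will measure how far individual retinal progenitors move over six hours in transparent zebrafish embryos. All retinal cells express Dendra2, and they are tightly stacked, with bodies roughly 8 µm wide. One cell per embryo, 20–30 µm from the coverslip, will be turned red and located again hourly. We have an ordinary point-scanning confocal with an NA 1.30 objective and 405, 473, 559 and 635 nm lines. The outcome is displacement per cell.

Red cells arise wherever conversion occurs, and 405 nm light converts above and below focus, making identity ambiguous. We will therefore use primed conversion, which needs no added optics at NA 1.30. We will scan a 4–5 µm circle inside the cell at about 2 µs per pixel, with 473 nm (2–4 µW) and 635 nm (1–2 mW) on together, for up to a minute. Conversion should span roughly 4–8 µm axially. Because that estimate comes from gels, only embryos whose side views show one red cell will enter the analysis.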